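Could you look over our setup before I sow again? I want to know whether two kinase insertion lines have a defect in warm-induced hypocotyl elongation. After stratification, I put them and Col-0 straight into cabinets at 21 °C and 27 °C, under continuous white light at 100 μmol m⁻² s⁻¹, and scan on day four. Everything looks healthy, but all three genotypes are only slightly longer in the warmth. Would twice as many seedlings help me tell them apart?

Change the conditions first, because wild type has almost no response for your mutants to lose. Without long nights, bright light acting through the blue-light receptor CRY1 masks the response of seedlings warmed from germination. Intensity, schedule and day length have to be chosen together.

1. Keep your schedule and dim to about 10 μmol m⁻² s⁻¹, where warmth should more than double Col-0 length. Alternatively, stay at 100, grow everything at 21 °C for four days, and move half to 27 °C for four more. Eight-hour days can also work in bright light without pre-growth.

2. Pilot Col-0 and cry1 at several intensities, since these settings rest on limited evidence. A weak Col-0 response beside a strong cry1 response calls for dimming or pre-growth. With either fix, expect the order to reverse, leaving cry1 with the smaller percentage.

3. Measure at least 30 seedlings per group in three biological replicates. From mean lengths, calculate 100 × (L27 − L21)/L21, and divide each mutant's value by Col-0's. Report lengths too, since a tall baseline lowers the percentage.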